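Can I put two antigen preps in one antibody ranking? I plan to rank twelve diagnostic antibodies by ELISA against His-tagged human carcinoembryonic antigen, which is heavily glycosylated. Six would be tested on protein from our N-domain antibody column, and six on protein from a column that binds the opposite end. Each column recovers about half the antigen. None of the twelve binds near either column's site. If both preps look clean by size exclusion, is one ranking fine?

Test all twelve on protein from one column, ideally one lot. Otherwise, a difference between preps could pass for a difference between antibodies.

A column that recovers part of a mixed population selects whole molecules, so any feature correlated with capture comes along, however far it lies from the column's site. In HIV-1 Env trimers, the column antibody can shift binding at distant epitopes even when every prep looks native by electron microscopy. For your protein this is a risk rather than an established effect, but clean size-exclusion peaks can't exclude it.

If you need both columns, check them first:

1. Split a small harvest between them, keeping elution and size exclusion identical.
2. Capture equal amounts by the His tag in replicate ELISA wells.
3. Titrate all twelve candidates and both column antibodies, without assuming which prep will bind more.
4. Confirm differences with a second harvest and surface plasmon resonance.

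If the curves match across the panel, choose on yield and cost. If they differ, run the whole ranking on the prep that best preserves the epitopes your diagnostic needs.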